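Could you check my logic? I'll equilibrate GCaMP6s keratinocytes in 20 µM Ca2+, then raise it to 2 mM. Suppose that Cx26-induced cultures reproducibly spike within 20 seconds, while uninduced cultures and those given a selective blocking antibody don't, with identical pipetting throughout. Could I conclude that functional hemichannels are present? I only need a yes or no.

A mechanical artefact can't explain that pattern, because the controls get the same pipetting.

Your preparation does favour the first stage of a response at possible expense to the next, which matters when a conclusion relies on the later signal. In keratinocytes, starting at 20 µM instead of 60 µM can remove the delayed wave, possibly an intracellular amplification, that supplies most of the integrated area. Weak activity could then be overlooked.

You may well lose that wave, but your claim rests on a positive early spike, which survives. A missing later phase can't create a spike that requires Cx26 and is stopped by its blocker. So yes, run it as planned, and report that result as evidence of functional hemichannels.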